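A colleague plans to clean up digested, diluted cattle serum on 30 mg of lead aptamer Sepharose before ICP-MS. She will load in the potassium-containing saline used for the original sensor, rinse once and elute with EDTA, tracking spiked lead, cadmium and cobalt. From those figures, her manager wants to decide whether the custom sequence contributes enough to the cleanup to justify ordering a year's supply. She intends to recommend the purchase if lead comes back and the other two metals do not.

That result would not justify the order. In some potassium-containing salines, cadmium and cobalt pass through while lead stays even on control DNA. She could get a tidy separation that says nothing about the sequence she is buying. Dilute HEPES, MES or NaCl would be no better, as these leave lead on control DNA and fail to separate the metals as well.

The main change is to work in 5 mM MgCl₂ alone at pH 6.0. She should replace the saline outright, since a mixed saline can hold lead on control DNA even with magnesium present. The revised procedure is as follows.

1. Prepare aptamer and poly-T cartridges with 30 mg of sorbent each.
2. Adjust the diluted digest to the magnesium medium and check its pH. For each sorbent, prepare an unspiked 1 mL aliquot and another spiked with 30 ng each of lead and likely interferents, including cadmium, cobalt and zinc.
3. Keep the conditioning solution, samples and wash at 4 °C.
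4. Condition with 5 mL of medium and load the aliquot.
5. Wash five times with 1 mL. Her single rinse would distinguish the sorbents less clearly.
6. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, stopping the flow for seven minutes with each. Cold, uninterrupted elution would take about 5 mL.
7. Measure the flow-through, washes and eluate, subtracting the unspiked amounts to calculate recovery.

Lead recovery largely survives in digested, diluted serum. The low control binding and competitor rejection seen in clean solution may not, which is why she needs these runs in her own digest. She should also expect serum copper in the lead fraction, as it binds both sorbents.

She should recommend the order if the aptamer returns about 70–80% of added lead, with control lead and the other interferents below about 15%. Otherwise, she should hold the purchase while she adjusts the wash or screens other media.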